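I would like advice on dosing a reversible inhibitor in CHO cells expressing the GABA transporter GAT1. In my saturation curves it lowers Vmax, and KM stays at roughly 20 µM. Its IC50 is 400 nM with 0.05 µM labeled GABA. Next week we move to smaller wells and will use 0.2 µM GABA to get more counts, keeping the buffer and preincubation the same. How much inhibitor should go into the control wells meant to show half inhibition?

Use 400 nM again.

Carrying an IC50 over becomes risky when the new substrate concentration keeps a substantial share of the transporters cycling. They can then accumulate facing inward, and an inhibitor that favors that state becomes more potent, even though its effect on KM was too small to notice.

Your two concentrations, however, are both at least a hundredfold below KM. The fractional saturation, θ = [S]/(KM + [S]), goes from about 0.0025 to 0.01, so nearly all the transporters are resting in either assay. Even a compound ten times more potent against the saturated transporter would have its IC50 lowered by less than a tenth. A separate series across GABA concentrations would not change your choice.

Set up vehicle wells, wells with 400 nM inhibitor, and fully blocked wells for background. Confirm that uptake is linear with time in the smaller format, as you would after any plate change. Then subtract background and divide by the vehicle signal. You should see about half of the uptake remaining.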